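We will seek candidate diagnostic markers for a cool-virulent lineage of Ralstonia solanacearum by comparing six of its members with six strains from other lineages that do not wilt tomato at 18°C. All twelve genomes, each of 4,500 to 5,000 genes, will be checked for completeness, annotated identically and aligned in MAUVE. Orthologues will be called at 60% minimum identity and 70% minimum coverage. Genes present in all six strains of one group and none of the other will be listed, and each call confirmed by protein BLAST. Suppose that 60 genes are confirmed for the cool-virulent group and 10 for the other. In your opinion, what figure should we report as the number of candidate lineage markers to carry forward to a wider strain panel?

Your screen responds to whether a sufficiently similar annotated gene is present, so I would first ask what it would return without any lineage signal. A gene scattered independently among strains has, at best, a 1 in 4,096 chance of occurring in exactly your six. Core genes cannot give that pattern, and even a few thousand variable genes would yield roughly one hit or fewer. Chance would have to be some sixty times more productive to explain your list. Shared ancestry can certainly produce dozens of hits, but that is the signal you want from a lineage marker.

An apparent absence could also reflect an assembly gap, a missed annotation or a homologue just below your thresholds. However, the gene would have to be missed in all six comparators, and your completeness checks, uniform annotation and BLAST confirmation make that unlikely to account for much of the list. A nucleotide search during primer design will reveal any surviving remnants.

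I would report 60 candidate lineage markers, with no deduction for chance, and list the other 10 separately as genes absent from the lineage. Some of the 60 may share an island or prophage, and the wider panel will establish which remain specific. None needs to cause cool virulence to be diagnostically useful.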